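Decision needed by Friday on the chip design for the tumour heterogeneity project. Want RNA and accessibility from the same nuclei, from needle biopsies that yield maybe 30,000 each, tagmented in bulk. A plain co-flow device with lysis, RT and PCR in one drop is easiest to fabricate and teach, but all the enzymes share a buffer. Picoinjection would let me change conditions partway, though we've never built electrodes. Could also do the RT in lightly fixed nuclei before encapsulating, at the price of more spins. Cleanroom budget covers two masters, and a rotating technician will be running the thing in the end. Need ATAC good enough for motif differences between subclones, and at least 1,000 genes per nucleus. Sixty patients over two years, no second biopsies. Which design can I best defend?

I'd defend RT in lightly fixed nuclei, followed by plain co-flow for barcoding PCR. Each enzyme gets its own buffer, and the chip stays simple enough to survive staff changes.

The main risk is losing nuclei. Start with 0.1% formaldehyde for five minutes, quench, tagment, then reverse transcribe, with RNase inhibitor throughout. Compare glyoxal if complexity suffers. Use BSA-coated tubes and swinging-bucket spins at 500 g for five minutes, leaving a little liquid behind. Spend one master on the design and save the other for a revision.

The alternatives win in narrower circumstances:

- Choose all-in-one drops if spins lose too many nuclei and the shared buffer meets your targets. You can test this on the same chip. Using 4 mM MgCl₂ helps RNA but can raise ATAC background, probably through leftover Tn5 and free adapters. Suppress these with 1 µM unamplifiable decoy duplex and 0.5 µM 3′-blocked oligo complementary to the adapter (final concentrations), and check fraction of reads in peaks against 2 mM.
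- Picoinjection makes sense only with a permanent operator and chemistry that demands it.
- Commercial 10x Multiome is the safest fallback if you can fund the reagents.

Before using patient biopsies, have the technician run three 30,000-nucleus preparations from surplus tumour. I'd require medians of 1,000 genes and 5,000 unique fragments, TSS enrichment near a commercial benchmark, and 3,000 recovered nuclei. That gives a 10% subclone about 300 nuclei to pool for motif analysis, where you should correct for copy number.

Put those criteria in Friday's proposal, and bank biopsies frozen until the pilot passes on frozen tissue.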